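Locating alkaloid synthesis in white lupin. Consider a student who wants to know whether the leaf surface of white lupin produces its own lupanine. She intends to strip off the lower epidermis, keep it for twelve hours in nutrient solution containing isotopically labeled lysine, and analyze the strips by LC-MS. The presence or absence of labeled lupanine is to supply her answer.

An empty strip could mislead her. In one high-alkaloid cultivar of narrow-leafed lupin, peeled lower epidermis is almost emptied of alkaloids within six hours in B5 feeding medium. Whether white lupin behaves similarly needs checking.

She should freeze half of each peel immediately and incubate the other half in her intended medium and volume for twelve hours. She then measures unlabeled lupanine in both halves, the spent medium and a medium blank, relative to starting tissue mass. This detects loss without explaining it.

Stable content permits peel feeding, and any medium that holds product must be included in the assay. Depletion calls for feeding labeled lysine through the petioles of whole leaves, then peeling and freezing at intervals over a day. She should compare labeled lysine, labeled lupanine and percent labeling between peel and remainder. Since product might be imported rapidly, biosynthetic gene expression and mass spectrometry imaging are needed for confirmation.

She should accept labeled product from mesophyll-free peels as showing capacity, and follow any negative with whole-leaf labeling.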